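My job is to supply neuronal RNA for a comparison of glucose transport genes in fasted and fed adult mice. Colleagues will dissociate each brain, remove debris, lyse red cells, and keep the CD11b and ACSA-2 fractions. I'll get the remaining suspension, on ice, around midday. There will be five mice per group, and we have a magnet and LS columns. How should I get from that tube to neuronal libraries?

The obvious route is the non-neuronal antibody cocktail, keeping the flow-through. That would be a third subtraction in a row, with no step that asks whether a retained cell is a neuron. Subtraction is only as complete as the labelling, and the cells it overlooks may vary from tube to tube.

Neither of my colleagues' selections is aimed at endothelium, which is full of Slc2a1, the GLUT1 transcript. If more of it reached the fasted samples, I'd report that fasting raises a neuronal glucose transporter when only the mixture had changed.

So I'll use the cocktail, but pilot it. Some labs get at least 90% purity, while others are left with endothelial cells or oligodendrocytes. I'll suspend the cells in 80 µL, add 20 µL of cocktail for 5 minutes, then 20 µL of anti-biotin beads for 12 minutes, all at 2–8°C. Then I'll assay the flow-through for Cldn5, Pecam1 and Olig2 against Map2.

Persistent endothelium means adding 10 µL of CD31 MicroBeads at the bead step and checking again. Persistent oligodendrocytes mean trying anti-O4 depletion first. I might recover 24,000 cells or many times that, so I'll measure the RNA and book low-input libraries for both groups if it's under roughly 100 ng.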